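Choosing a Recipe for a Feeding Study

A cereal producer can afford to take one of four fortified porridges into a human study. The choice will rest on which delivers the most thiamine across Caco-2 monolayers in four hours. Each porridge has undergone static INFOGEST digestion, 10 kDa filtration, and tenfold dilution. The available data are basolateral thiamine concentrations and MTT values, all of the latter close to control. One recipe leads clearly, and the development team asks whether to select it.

A ranking reflects absorption only if every monolayer stayed sealed. Digests filtered at 10 kDa can sharply reduce transepithelial electrical resistance (TEER) without affecting MTT, so the leading recipe may simply have caused the most leakage.

Repeat the comparison using 3 kDa filtrates, including a water digest. At 4°C, centrifuge at 4,500 × g for 10 minutes, then ultrafilter at 4,000 × g for 60 minutes, checking thiamine recovery. Filter at 0.22 µm and store at −80°C. Dilute 1:10 in serum-free, phenol red-free DMEM. If its thiamine masks the signal, validate a simpler buffer.

Pilot every recipe for four hours, reading TEER immediately before and after alongside medium-only controls:

Normalized TEER (%) = 100 × (treated after / treated before) / (control after / control before).

Rank the recipes only at a shared dilution where TEER and viability both reach 80% of control, diluting further if necessary. Tolerance of 1:5 varies by food. Because findings differ among laboratories, confirm the benefit locally by including a 10 kDa filtrate in the pilot.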